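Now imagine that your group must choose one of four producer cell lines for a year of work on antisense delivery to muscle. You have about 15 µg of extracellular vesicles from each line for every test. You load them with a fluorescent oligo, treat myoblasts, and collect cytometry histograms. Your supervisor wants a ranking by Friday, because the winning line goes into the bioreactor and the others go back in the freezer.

Give the myoblasts each loading mixture just as it is, and run free oligo beside them at the same final concentration. Then rank the lines by how far their fluorescence exceeds that control. Why not clean them up first? Because ultracentrifuging 15 µg even once can wipe out almost all the signal. You could end up ranking pellet recovery and shelving your best producer. That warning comes from limited evidence, so you may test it by comparing bead-bound fluorescence before and after spinning. Until you have confirmed recovery, skip the spin.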